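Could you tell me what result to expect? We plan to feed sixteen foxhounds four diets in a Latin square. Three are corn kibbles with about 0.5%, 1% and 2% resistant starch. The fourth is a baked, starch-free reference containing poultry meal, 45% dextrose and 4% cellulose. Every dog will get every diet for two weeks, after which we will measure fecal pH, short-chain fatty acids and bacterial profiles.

Most people would worry about differences between individual dogs' microbiota, but each of yours serves as its own comparison. I would look at the reference, which differs from the other foods in what it gains as well as what it lacks. When an added ingredient pushes the baseline away from normal, every treatment seems to work, and by about the same amount whatever its dose.

Dextrose at your level can cause diarrhea in dogs, probably because unabsorbed sugar draws in water. If it does, expect the reference feces to be a unit or so higher in pH, with perhaps a third of the fatty acids and many shifted taxa. The three kibbles may look much alike despite their fourfold range. It would be easy to report a large benefit of resistant starch when what you had was a sick reference group. Experience differs between laboratories, so check this with a short tolerance pilot.

If stools loosen, use a thoroughly extruded corn recipe as the reference, and pilot that too. In the main trial, tabulate stool scores, fecal dry matter, intake and weight before anything else, aiming for scores of 3.5–4 on a scale from 1 (liquid) to 5 (hard). Then examine every pairwise contrast. If a diet causes diarrhea, report that as the likely source of its differences, and estimate the resistant starch effect from the tolerated diets alone.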